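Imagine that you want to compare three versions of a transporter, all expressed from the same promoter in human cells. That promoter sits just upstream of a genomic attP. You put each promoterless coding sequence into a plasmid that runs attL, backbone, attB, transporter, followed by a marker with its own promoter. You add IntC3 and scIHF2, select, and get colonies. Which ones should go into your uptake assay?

First find out what sits behind that promoter. You would expect the transporter, because lambda joins attP to attB. But IntC3, given this choice, favors attL and keeps the entire plasmid. So open your circle at attL and read with me: promoter, attP, backbone, attB, transporter, marker, attL. The backbone is in the way, and poor uptake could simply mean poor expression! This preference hasn't been widely tested, so run junction PCRs for attL entry, attB entry and backbone-free entry side by side. Then compare only expressing clones with matching structures.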